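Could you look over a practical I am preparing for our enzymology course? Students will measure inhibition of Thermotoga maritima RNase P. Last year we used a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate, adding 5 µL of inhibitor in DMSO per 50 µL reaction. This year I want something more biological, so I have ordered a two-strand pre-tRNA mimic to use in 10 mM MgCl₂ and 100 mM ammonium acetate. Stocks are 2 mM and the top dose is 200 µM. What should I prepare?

Plan on new inhibitor stocks, because last year's recipe could give the class nearly flat traces. With a minihelix and plenty of Mg²⁺ and salt, RNase P can work in as much as 30% DMSO. With a mimic in your new buffer, the ceiling may be about 2%. Using the same enzyme does not protect you.

Start with a rehearsal, using the new substrate and buffer at the class temperature. Set up reactions containing 0, 0.5, 1, 2, 5 and 10% DMSO, and divide every initial rate by that of the first reaction. Your allowance is the highest level that keeps this ratio near one. The evidence for a 2% ceiling is narrow, so trust your own measurement, and keep the old recipe if it loses nothing.

Next, compare the allowance with what you add. The percentage is 100 × top dose / stock concentration, so 200 µM from 2 mM means 10%. A 10 mM stock would bring that to 2%, and a 20 mM stock to 1%.

If the inhibitor is not that soluble, or the volumes become too small for beginners, dissolve fresh powder in PEG 200. The mimic assay can give dose-response curves in a final 10% of this solvent. Make sure the top dose stays in solution, and rehearse the solvent series again with PEG. It is viscous, so have students pipette slowly.

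Then set the reading times from the linear part of a time course in whichever solvent you choose. Give each pair both a vehicle tube and a solvent-free tube. Otherwise they will label a crippled reaction as fully active.

Finally, run a denaturing gel yourself to establish that the fluorescence reports real cleavage and inhibition. Rewrite the answer key too, since last year's IC₅₀ may be far off in either direction. Any claim about mechanism would need direct binding, dose-dependent substrate displacement and a check for binding to the substrate itself.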